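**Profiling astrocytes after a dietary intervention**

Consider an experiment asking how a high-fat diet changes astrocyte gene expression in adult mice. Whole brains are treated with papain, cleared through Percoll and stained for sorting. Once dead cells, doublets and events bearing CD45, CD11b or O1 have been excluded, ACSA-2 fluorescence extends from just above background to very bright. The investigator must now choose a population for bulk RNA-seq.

Divide the stained events into high and intermediate gates, guided by their distinct forward and side scatter profiles, and collect only the high gate in both diet groups. A simple positive threshold includes intermediate events, which contribute neuronal and endothelial transcripts despite the preceding exclusions. Although adult neurons seldom survive dissociation, their RNA can still reach the tube, perhaps within fragments. High-only collection can make both signals very low. Because the evidence is limited, compare high-only, combined and unsorted material by qPCR for Syt1 and Tie1, and tighten the gate if either persists.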